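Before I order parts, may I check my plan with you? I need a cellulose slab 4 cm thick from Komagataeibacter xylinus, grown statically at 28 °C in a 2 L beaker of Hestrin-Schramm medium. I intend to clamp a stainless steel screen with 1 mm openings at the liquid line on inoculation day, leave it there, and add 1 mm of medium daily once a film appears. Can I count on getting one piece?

Yes. For your organism, medium, temperature and vessel size, this is an established way to get one cohesive slab. Left floating, the film would go under with even those small additions, and you would collect separate sheets. The clamped screen keeps it up.

Your choice of opening is right too. Cellulose enters a 1 mm screen but comes off with less waste than from a 2 mm one, and it doesn't adhere at 0.18 mm.

Thickening runs just short of a millimetre daily, so allow six to seven weeks and 6 cm of clearance. Go ahead and order the parts.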